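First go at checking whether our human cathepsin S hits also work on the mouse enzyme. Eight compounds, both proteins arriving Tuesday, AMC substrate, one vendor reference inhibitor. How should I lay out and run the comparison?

Run full dose responses on both enzymes side by side, from one dilution series. Nine compounds at ten threefold dilutions from 10 µM, in duplicate, fit one black 384-well plate, leaving 24 wells for DMSO and no-enzyme controls.

- On Tuesday, check whether either protein needs activating, then titrate for linear rates (try around 1 nM) and measure each Km.
- Use 50 mM sodium acetate pH 5.5, 2 mM EDTA, fresh 2 mM DTT, 0.01% Triton and 1% DMSO.
- Preincubate for 30 minutes, add substrate at each enzyme's Km so IC50s are comparable, and read kinetically at 360/460 nm.

Repeat on another day and compare mouse/human IC50 ratios, treating under threefold as similar. The reference may itself favour human, so if it misses mouse, check that enzyme with E-64.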